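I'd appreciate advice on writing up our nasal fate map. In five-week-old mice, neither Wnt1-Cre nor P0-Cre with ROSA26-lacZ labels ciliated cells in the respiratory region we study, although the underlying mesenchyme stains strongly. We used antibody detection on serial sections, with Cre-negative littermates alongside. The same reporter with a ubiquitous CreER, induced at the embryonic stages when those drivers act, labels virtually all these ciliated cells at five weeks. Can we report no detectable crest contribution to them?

Yes. Negatives mislead when a reporter cannot recombine at the relevant stage or is undetectable in the mature cell. For instance, either driver with CAG-CAT-EGFP can mark surrounding cells but miss postnatal olfactory neurons, some of which P0-Cre with ROSA26-lacZ labels. Labs differ on this, so check locally and change reporters when in doubt.

Your CreER animals already supply that check, demonstrating timely recombination and expression in these cells at five weeks. You need no additional cross. Count as usual, give totals per animal and report no detectable contribution.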